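Isradipine wipes out visible calcium waves in the mouse kidney's urine-collecting funnel, while the same dose of nicardipine spares them. Both are L-type calcium channel blockers. Isradipine possibly exaggerates that channel's importance because it hits T-type channels too, though this explanation is untested.

I also read that repeatedly treating Arabidopsis buds with iodide, to remove hydrogen peroxide, raises the superoxide signal in their petals. Nobody knows how, and altered cell shapes could reflect either oxidant. In both cases, the treatment may change more than its label says.

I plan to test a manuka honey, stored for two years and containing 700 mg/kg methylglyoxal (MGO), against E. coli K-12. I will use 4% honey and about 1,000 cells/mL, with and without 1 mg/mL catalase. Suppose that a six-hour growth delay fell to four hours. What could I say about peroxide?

I too would be naming a cause from one treatment, which silently includes anything else that treatment alters. Catalase is my isradipine or iodide, and MGO is my T-type channel or superoxide, though I assume no common mechanism. If MGO is weakened, calling those two hours peroxide's work overstates it.

Catalase can indeed shorten the delay from MGO alone, and no standard correction exists. I will run 4% artificial honey, made with 700 mg/kg MGO, with and without enzyme. Since manuka mainly extends lag, I will record for 24 hours and measure delays against broth given the same catalase treatment. If the artificial honey also loses two hours, I have no evidence for peroxide. If it loses one, I will report roughly a sixth to a third, noting that this unvalidated adjustment assumes delays add.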